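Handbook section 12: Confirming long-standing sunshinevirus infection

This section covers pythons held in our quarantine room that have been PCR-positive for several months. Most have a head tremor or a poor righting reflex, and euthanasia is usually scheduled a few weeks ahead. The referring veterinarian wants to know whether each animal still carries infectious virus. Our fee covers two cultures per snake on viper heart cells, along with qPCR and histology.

1. Collect combined oral-cloacal swabs into buffered saline weekly, freezing a portion. Shedding lasts for months but fluctuates, so one terminal swab may fall short.
2. Rank all swabs by qPCR, including early ones, and give the first culture to the strongest. This choice matters most, although no load is known to guarantee growth.
3. Vortex, clarify and filter the fluid at 0.45 µm, and use antibacterial and antifungal agents in the medium. These steps control mouth and gut contaminants.
4. Give the second culture to pooled, homogenised and clarified liver and kidney, because these organs often yield virus.
5. Send brain and lung for histology. The brain shows the most consistent damage but is unlikely to yield virus this late.
6. Passage weekly, watch for syncytia and confirm by supernatant qPCR. Run samples from uninfected snakes alongside to expose false positives.
7. Freeze spare material. If both cultures fail, try another strong swab, since failure does not exclude infection.

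This order rests on few animals, so record which specimens succeed here.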